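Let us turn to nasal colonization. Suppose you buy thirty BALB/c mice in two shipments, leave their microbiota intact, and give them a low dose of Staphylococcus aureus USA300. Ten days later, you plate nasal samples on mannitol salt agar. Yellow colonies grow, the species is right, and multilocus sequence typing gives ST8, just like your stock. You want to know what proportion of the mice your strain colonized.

From those data, the answer could be all of them or none. Purchased mice can bring their own S. aureus, and it can be ST8. Seven conserved genes will not separate it from USA300. If that resident keeps your strain out, you still get yellow colonies.

So you must look more finely. Sequence the spa repeat region from your stock and from several colonies per mouse. Fourteen random colonies give you about a 95% chance of catching a strain that makes up a fifth of the population. A different spa type points to another strain. A match supports your claim, but you need genome comparison or a validated marker if residents share that type or you never checked for them.

That is why you culture noses and feces from both shipments before dosing, save the isolates, set carrier cages aside, and cage shams separately. Then count only mice with confirmed inoculum.

How common are these lookalikes? We don't know, because the evidence is incidental and comes from one facility. Your own arrival cultures are how you check.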